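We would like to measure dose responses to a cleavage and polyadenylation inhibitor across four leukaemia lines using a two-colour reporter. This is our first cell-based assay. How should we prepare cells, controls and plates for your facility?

Plan on bringing live suspension cells in 96-well plates, starting with a one-line pilot. Please confirm the lasers, plate loader and biosafety requirements with the facility beforehand. GFP needs 488 nm excitation, and mCherry is best at 561 nm.

I would make stable reporter pools, ideally three per line, and sort for moderate expression. Leukaemia lines generally lipofect poorly, and transient reporters can understate differences between lines in their response to cleavage inhibitors. PiggyBac by electroporation is a good choice, because internal poly(A) sites can reduce lentiviral titres unless the cassette is reversed. Allow three to four weeks. Transient electroporation suits the one-line pilot, but a good dose response there does not validate it for comparing lines.

Use mycoplasma-free cells in log phase, above 90% viability. Seed about 30,000 in 200 µl per round-bottom well, filling the outer wells with PBS to limit evaporation. Try nine threefold dilutions from 10 µM, adjusted to the compound's known potency, in triplicate, with DMSO constant at 0.1%. Compare 24 and 48 hours in the pilot, then choose the earliest time with a clear response.

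Include the following for each line:

- Vehicle wells on every plate provide the baseline.
- Parental and single-colour cells set gates and compensation.
- A reporter without the test poly(A) site, given the same doses, reveals effects unrelated to cleavage there.
- Parental cells at the top dose reveal drug fluorescence.
- A mixture of live and heat-killed cells sets the viability gate.

On the day, spin at 300 g for five minutes and resuspend in 150 µl PBS with 2% serum, 2 mM EDTA and a viability dye, such as DAPI if a violet laser is available. Bring plates cold and covered, with a plate map and spare buffer. If you must fix, use a fixable viability dye first.

Aim for 10,000 live single cells per well at constant settings. Normalise the downstream/upstream fluorescence ratio to vehicle and fit four-parameter curves from three independent experiments. Plot viability alongside, because these inhibitors can kill leukaemia cells and distort the ratio. If death precedes the colour change, measure readthrough by RT-qPCR at four to six hours. The same assay on a few endogenous genes will check whether the reporter ranks your lines correctly.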